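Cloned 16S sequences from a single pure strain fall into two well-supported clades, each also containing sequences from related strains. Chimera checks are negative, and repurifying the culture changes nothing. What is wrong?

Most likely nothing is wrong. Many bacteria carry several rRNA operons, and the copies can differ, occasionally by several percent. If two variants were inherited from a common ancestor, or one was acquired horizontally, each will group with its counterparts in related strains. Cloning samples one copy at a time, so your strain appears in both clades.

The quickest check is to sequence the uncloned PCR product from a single colony. You should see double peaks where the clones differ, or a mixed trace after an indel, while a single-copy gene such as rpoB reads cleanly. If that gene is also mixed, consider a tightly associated second organism, although repurification makes this unlikely. Compensating changes in the rRNA stems would suggest that both variants are functional.

To settle it, get a closed genome using long reads and extract every operon. Short-read assemblies tend to collapse or break at these repeats. A cheaper route is to sequence 20 or so clones, ignoring isolated single-base changes as probable polymerase errors.

Report both variants as copies from one strain, and base the taxonomy on ANI or a core-gene tree. Check the related strains too, since any represented by one sequence may also carry both types. For a 16S tree, use the positions that distinguish your copies to assign every sequence to a type, including database references, and set ambiguous ones aside. Then analyze one type at a time, so that differences between copies aren't mistaken for separate lineages.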